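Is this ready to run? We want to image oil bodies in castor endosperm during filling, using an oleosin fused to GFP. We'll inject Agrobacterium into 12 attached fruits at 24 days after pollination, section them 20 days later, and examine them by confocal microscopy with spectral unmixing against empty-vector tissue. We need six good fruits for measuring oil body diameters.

Autofluorescence is the standard concern in seeds, and your unmixing control deals with it.

But the plan depends on tissue staying alive for weeks after being pierced at a very immature stage. Damage at that point can halt development, possibly because cell division is still under way, whatever you intend to measure. Your sections need living endosperm just as an oil assay does, and you would probably have none.

Seeds injected at 20–30 days almost all abort within 20 days, so change the age to about 40 days, when oil synthesis is at its height. A further 20 days would take you into drying, so to see filling, harvest earlier, after checking spare injected fruits for fluorescence. Use an optical density of 0.2 and make a second hole to let pressure out. Budget for the 50–60% loss that occurs over a full 20 days even then. Six survivors calls for at least 15 fruits, or 30 if only half express.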